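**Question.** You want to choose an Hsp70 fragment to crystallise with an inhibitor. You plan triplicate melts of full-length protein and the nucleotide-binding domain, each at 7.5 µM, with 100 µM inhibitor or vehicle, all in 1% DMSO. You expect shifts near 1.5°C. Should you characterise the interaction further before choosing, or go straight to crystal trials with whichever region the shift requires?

**Model answer.** Solvent effects are the obvious worry, but DMSO is equal throughout. The weakness is that an added substance is compared only with its omission, which credits it with whatever similar material would do. In malaria parasites, a supposed gene-activating domain can likewise get credit for expression that its DNA-binding partner drives alone, for unknown reasons.

Here the inhibitor may simply cling to the protein, probably at exposed hydrophobic surfaces. Deleting those would abolish the shift, and crystal trials would chase a pocket that might not exist.

So characterise further. A domain-dependent shift of 1–2°C need not mark a site, because detergent can reproduce it. Melt both constructs with 100 µM CHAPS, including ADP separately as a positive control. Results vary between laboratories, and detergents can lower as well as raise melting temperature, so measure the direction and size yourself. If the patterns match, the melts cannot locate a site. Choose a fragment only when an independent assay, such as surface plasmon resonance, shows saturable binding with plausible stoichiometry.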